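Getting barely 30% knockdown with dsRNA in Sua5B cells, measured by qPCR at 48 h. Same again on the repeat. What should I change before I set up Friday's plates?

I'd change delivery first, since poor uptake is my best bet, especially if you're just adding dsRNA to the medium. Try a transfection reagent suited to insect cells, such as Cellfectin II, with cells at 60 to 70% confluence and 0.5, 1 and 2 µg of dsRNA per well of a 24-well plate. If you already transfect, try that dose range with a different reagent. Harvest at 48, 72 and 96 hours, as you may also be sampling early.

Before Friday, check that your qPCR primers lie outside the dsRNA region. Carried-over dsRNA can be reverse transcribed and hide a good knockdown, in which case new primers on your existing cDNA may solve it. Also run the dsRNA on a gel, and remake it if it's degraded or much fainter than its measured concentration suggests.

Include dsGFP as a negative control and, if available, a dsRNA already known to work in these cells. If that positive control also fails, keep working on delivery or thaw a fresh vial. If only your target resists, make a second, nonoverlapping dsRNA of 300 to 500 bp against an exon shared by all isoforms, using Sua5B cDNA as template.

If the target wells lose cells compared with dsGFP, harvest at 24 hours instead, because you may be measuring the poorly silenced survivors.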